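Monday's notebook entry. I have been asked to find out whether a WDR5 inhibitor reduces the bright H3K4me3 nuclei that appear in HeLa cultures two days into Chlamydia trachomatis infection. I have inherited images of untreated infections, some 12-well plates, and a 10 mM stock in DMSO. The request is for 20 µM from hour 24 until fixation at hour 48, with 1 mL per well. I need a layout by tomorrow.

My first instinct is to aspirate everything and add medium containing drug or DMSO. But this mark is sensitive to metabolism, and refeeding at hour 24 blunts it, possibly by resupplying demethylase cofactors. I would have a fair comparison of two weakened infections' methylation, with no way to see what I had lost.

So I will keep the old medium. The addition is well volume × final concentration / (stock − final), or 1,000 × 20 / 9,980, which is about 2 µL. I will mix that into 100 µL borrowed from the well, pipette it back, and rock. Vehicle wells get DMSO identically.

I also need wells that nobody touches, since they show the full phenotype. With drug, vehicle, and medium-change-only wells, infected and mock triplicates fill two plates.

I will exclude inclusions from the DAPI mask and report intensities plus the percentage of nuclei exceeding twice their matching mock mean. I will compare untouched with refed, then untouched with vehicle, and finally vehicle with drug. Inclusion fluorescence will help me tell whether any drop simply reflects fewer bacteria.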